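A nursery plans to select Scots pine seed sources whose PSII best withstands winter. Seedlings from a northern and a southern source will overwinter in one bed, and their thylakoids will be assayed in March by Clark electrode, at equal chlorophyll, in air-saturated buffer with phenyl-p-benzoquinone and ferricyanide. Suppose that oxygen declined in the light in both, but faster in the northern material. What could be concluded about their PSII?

The first thing to examine is the sign. A process that only makes a substance cannot lower its concentration, so a decline reveals a second process working in the other direction. One measured difference cannot fix two unknown rates, and ranking samples by it need not rank them by either.

The two processes here are water oxidation by PSII and the light-dependent oxygen uptake of pine thylakoids, which is strong after cold acclimation and is not prevented by these acceptors. Both sources would have their PSII underestimated. The northern one might have weaker PSII, stronger uptake or both, and could even have the better PSII. No ranking is justified, and the nursery might discard the stock it wanted.

The comparison must be made with the uptake deprived of oxygen. Nitrogen is bubbled through the closed chamber until the signal is zero. Thylakoids are added in darkness, and because this readmits oxygen, bubbling continues to zero once more, for about 8–10 seconds. The gas is stopped, the chamber is sealed free of bubbles, and 60 seconds of illumination follow promptly. Evolved oxygen can feed uptake again, so the sources are compared on their early linear slopes, reported as net rates and obtained by an identical procedure.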